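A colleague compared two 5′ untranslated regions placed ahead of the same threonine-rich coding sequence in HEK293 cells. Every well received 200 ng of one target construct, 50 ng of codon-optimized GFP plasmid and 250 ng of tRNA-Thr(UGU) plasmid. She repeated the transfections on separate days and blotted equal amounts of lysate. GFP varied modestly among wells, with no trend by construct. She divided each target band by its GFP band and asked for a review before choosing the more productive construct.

Her normalization is appropriate, and she can use it to choose the construct.

A co-transfected reporter becomes a doubtful denominator when the samples being compared differ in tRNA supply. In HEK293 cells, raising tRNA-Thr(UGU) can increase optimized GFP even though the gene nearly lacks the matching codon. Across a dose series, dividing by GFP would therefore remove part of the effect being measured.

Here, every well received the same 250 ng of tRNA plasmid. Whatever boost that gives GFP is shared by both groups and cancels in their comparison. Nor is there any sign that the choice of construct affects GFP. The reporter can do its ordinary job of correcting for differences in delivery, which a loading control would miss.

She should finish the analysis as follows.

1. Subtract local background from each band, and confirm that the target and GFP signals lie within the linear range of detection.
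2. Calculate R = target signal / GFP signal for every well.
3. Average R across replicate wells for each construct within each day. These wells are technical replicates and together supply one independent value.
4. Calculate that day's relative output as mean R for the second construct divided by mean R for the first.
5. Take the logarithm of each daily ratio, calculate the mean and confidence interval, and convert them back to the original scale.
6. Choose the construct with the higher output if the interval excludes one. Otherwise, report that the data do not yet distinguish them.

Her report should show the individual daily ratios and state the transfection mix, because the result describes the two untranslated regions at this level of tRNA supplementation. She needs no additional titration or change of denominator to answer the question she posed.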